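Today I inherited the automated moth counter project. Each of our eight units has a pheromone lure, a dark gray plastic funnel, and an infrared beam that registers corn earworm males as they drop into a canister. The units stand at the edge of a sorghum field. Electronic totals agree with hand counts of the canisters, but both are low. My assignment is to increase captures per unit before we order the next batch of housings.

Since the counts agree, I should concentrate on getting moths into the funnel. My first impulse is to enlarge it, but that would leave it just as dim against the sorghum. Night-flying males seem to locate traps using brightness contrast together with the odor plume, and gray plastic gives them little to aim at.

I'll dress the outer funnel and canister of four units in equal layers of white cheesecloth, secured separately for easy emptying. The entrance and beam must stay clear, no leaves should hide the housing, and soiled cloth will need changing.

With wire cones, this treatment brings anything from a moderate increase to several times the catch. I can't assume a number for our housing. Each white unit will therefore get a gray partner with an identical lure, and they will trade posts every evening. I'll look at canister counts and at each unit's catch divided by the pair's nightly sum. If white wins, I'll try a white housing prototype, and any spray alerts tuned to gray units will need recalibration.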